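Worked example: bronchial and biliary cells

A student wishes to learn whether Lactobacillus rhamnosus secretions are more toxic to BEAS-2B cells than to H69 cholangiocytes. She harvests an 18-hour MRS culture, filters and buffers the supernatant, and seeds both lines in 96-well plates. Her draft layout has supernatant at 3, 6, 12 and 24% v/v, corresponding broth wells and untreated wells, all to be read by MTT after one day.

Her series starts too high. Even 3% uninoculated MRS can cost BEAS-2B half its signal, while a similar loss in H69 takes roughly tenfold more. She would largely be comparing broth tolerance, and dividing by severely affected controls cannot correct this.

Both lines need seven doubling concentrations of broth and supernatant, from 0.0625% to 4%. Because tolerance is poorly documented and may vary with culture conditions, she should read the limit from her own plates. Only concentrations where broth leaves both lines about 90% viable qualify for comparing supernatant viability divided by broth viability.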